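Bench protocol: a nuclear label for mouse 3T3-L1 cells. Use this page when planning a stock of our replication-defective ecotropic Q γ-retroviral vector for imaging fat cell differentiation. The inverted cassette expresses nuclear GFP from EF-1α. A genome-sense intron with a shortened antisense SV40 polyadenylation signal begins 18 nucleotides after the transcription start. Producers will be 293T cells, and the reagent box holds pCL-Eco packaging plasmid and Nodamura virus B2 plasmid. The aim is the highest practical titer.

1. Leave out B2. Although this suppressor of RNA interference helps inverted cassettes without the intron, it reduces the titer of ecotropic Q from 293T cells when the inverted EF-1α cassette has one. The intron, designed to halt the transcript opposing the genome, is the stronger single remedy.

2. Transfect each 9.5 cm² well by calcium phosphate with 2 μg of transfer plasmid and 2 μg of pCL-Eco. These supply everything needed to make particles.

3. Carry on to harvest even if you see no green nuclei. The intron shuts off the reporter in producers, so darkness does not show that transfection failed.

4. Apply serial dilutions to a counted number of mouse cells. Human cells lack a functional receptor for this envelope.

5. Score a well below 25% positive, where double hits are uncommon. Titer per mL is the positive fraction times the cells seeded, divided by the mL applied.

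6. Treat a million units per mL as a rough guide, since your cargo may shift the figure. Dose the 3T3-L1 cells from the measured titer of the B2-free stock.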